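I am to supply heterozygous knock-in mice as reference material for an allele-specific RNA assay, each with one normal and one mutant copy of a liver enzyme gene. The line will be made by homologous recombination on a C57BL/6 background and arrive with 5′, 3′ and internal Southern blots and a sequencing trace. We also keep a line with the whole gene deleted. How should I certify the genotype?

I'll have four results, but all describe the immediate neighbourhood of the mutation. When evidence rests on one footing, a flaw in that footing carries through every result, and the agreement feels stronger than it is. I remember this from ancestral protein reconstruction. Alternative reconstructions from one sparse set of sequences can all date a substitution too early, because they inherit the same gaps in sampling.

What single event would fool all of mine? Targeting can create a tandem duplication reaching beyond the diagnostic restriction sites, so that one chromosome carries both versions. The untargeted chromosome gives a normal band and base regardless, so nothing would look odd. I'd be certifying two normal copies as one, and the assay would be calibrated against the wrong ratio.

So correct fragments and a mixed peak aren't proof of replacement. I'll cross carriers to the deletion line and examine pups with the knock-in opposite the deletion. Their normal band must vanish. Meanwhile I'll run digital PCR against wild-type DNA, since Sanger peak heights are too rough. I'll sign for two copies at 1:1, and withhold the line if there are three, with normal outnumbering mutant 2:1.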